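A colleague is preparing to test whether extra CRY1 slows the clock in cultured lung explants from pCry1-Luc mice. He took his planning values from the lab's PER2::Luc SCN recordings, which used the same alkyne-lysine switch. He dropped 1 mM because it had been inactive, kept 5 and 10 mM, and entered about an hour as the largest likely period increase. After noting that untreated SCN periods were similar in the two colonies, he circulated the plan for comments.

The low dose should go back in. This plan changes the reporter along with the tissue, and PER2::Luc attaches luciferase to one of CRY1's binding partners. In SCN, that line tends to respond less to added CRY1 than pCry1-Luc, where PER2 is unmodified. Agreement between untreated periods does not show that two clocks are equally easy to slow.

For pCry1-Luc SCN, the starting adjustment would be an additional 0.7–1 h across 1–10 mM. That roughly doubles his maximum and turns his inactive dose into one worth almost an hour, which no rescaling of a null would predict. Even in SCN the evidence is narrow and the role of the fusion is conjectural. For lung, it justifies testing low doses and allowing for longer periods, but the numbers need fresh calibration.

He should revise the work in this order.

1. Pilot lung from both lines with a single virus preparation, using vehicle and 1, 5 and 10 mM. This separates the line difference from the change of tissue.

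2. Discount the pilot's low-dose effect and calculate about 19 × (SD/effect)² + 1 explants per group, which gives 80% power for two primary comparisons against vehicle. If the discounted effect were 0.5 h and the SD 0.5 h, he would need 20.

3. Keep the middle dose and provisionally budget a quarter more explants at 10 mM. Strong induction can flatten the rhythm until no period is measurable, perhaps because CRY1 represses this reporter directly. He should state how many traces he excludes.

4. Confirm that the slowing continues for several cycles, ends on washout, and is visible through an independent clock readout in the same explants. A reporter that merely lags by a fixed time cannot produce a lasting period change.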